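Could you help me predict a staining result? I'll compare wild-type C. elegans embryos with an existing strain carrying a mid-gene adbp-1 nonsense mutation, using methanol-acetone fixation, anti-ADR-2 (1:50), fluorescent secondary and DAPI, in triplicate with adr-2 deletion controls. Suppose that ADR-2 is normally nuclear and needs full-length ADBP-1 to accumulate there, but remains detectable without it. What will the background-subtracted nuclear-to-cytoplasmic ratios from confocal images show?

The straightforward prediction is a high nuclear-to-cytoplasmic ratio in wild type and a clearly lower one in the mutant. A mid-gene stop should eliminate full-length ADBP-1, leaving ADR-2 unable to concentrate in nuclei.

An unnoticed second mutation could in principle mislocalize ADR-2, but it would have to hit adr-2 or one of relatively few genes governing its transport, which is unlikely. More importantly, under your assumption the known mutation is already sufficient to cause the change. Reversing the prediction would take a rare suppressor that restores nuclear accumulation without ADBP-1, and nothing here suggests one.

The prediction therefore holds. Wild-type interphase cells should show staining concentrated over the DAPI signal, with ratios well above 1. Mutant cells should show diffuse cytoplasmic staining, with ratios near 1, or below it if ADR-2 is largely excluded from nuclei. The mutant may also be dimmer overall, which by itself would not shift a background-subtracted ratio. The adr-2 deletion embryos should show only background, so they set your baseline and have no meaningful ratio of their own.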